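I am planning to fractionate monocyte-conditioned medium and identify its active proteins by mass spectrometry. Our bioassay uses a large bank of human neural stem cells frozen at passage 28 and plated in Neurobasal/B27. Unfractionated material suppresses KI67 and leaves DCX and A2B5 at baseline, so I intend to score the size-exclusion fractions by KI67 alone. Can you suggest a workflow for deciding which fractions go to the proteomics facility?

Validate the bioassay before running the column, or you could discard fractions that drive differentiation. Your plating medium can suppress the DCX and A2B5 responses, and your bank may be too old to give the glial one. KI67 can keep responding despite both problems.

1. Obtain cells below passage 10 and retest the unfractionated material in KnockOut DMEM/F-12 with 2% B27, next to Neurobasal/B27. This step matters most. Keep B27, since N2 can be too noisy for screening.

2. Dose one batch at 5%, 12.5% and 25% for eight days. Include dose-matched blanks incubated without monocytes, plus an established differentiation inducer in each base.

3. Model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment), and inspect the interactions. These settings derive from just one line, so choose your base by its own responsiveness and replicate scatter.

4. If differentiation appears, bank early-passage cells and score fractions on all three markers. Submit the active fractions with their inactive neighbours for comparison.

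Screening on KI67 alone becomes defensible if young cells answer the inducer in both bases yet show no lineage response to your starting material.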